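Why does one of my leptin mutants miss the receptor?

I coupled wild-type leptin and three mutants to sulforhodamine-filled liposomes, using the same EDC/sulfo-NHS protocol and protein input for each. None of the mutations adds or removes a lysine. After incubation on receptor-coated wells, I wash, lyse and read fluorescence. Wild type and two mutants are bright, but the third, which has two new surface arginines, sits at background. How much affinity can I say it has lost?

Best answer: Your protein is attached through whichever amines happen to react, and keeping the lysines does not keep that reaction the same. New arginines may change neighboring lysine reactivity or how leptin meets the negative membrane. A functional mutant could then couple poorly or face inward. That mechanism is unproven, but for now you can say only that the conjugate did not bind detectably.

Repeat the comparison through one defined site:

1. Put the same Avi-tag on all four proteins, at a terminus away from the receptor-binding face.
2. Biotinylate with BirA and remove free biotin thoroughly.
3. Confirm near-complete labeling by SDS-PAGE shift, adding threefold excess neutravidin to boiled, cooled samples.
4. Load each protein onto a portion of one purified batch of neutravidin liposomes.
5. Titrate from about 1–4 nM protein at 1 µM lipid. Compare at equal loading, no higher than the signal peak, and include blocker-only wells.

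If binding returns, the attachment was at fault. Liposomes report avidity, so use SPR or BLI on uncoupled leptin for an affinity value.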